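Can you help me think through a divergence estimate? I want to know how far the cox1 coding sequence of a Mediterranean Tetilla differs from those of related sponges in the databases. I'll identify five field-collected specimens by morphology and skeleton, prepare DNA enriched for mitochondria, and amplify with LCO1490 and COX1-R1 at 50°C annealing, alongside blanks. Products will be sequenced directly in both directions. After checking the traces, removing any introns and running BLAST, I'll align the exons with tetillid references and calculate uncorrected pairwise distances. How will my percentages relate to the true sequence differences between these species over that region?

Your percentages should closely match the true proportion of differing sites between your specimens and those references over the aligned region.

With broad primers and a field-collected sponge, it is natural to wonder about amplifying a resident fungus. To distort your estimate, though, that sequence would have to pass as a sponge's. Fungal cox1 exons would give fungal BLAST matches and stand far outside the tetillid alignment, while substantial co-amplification would give mixed traces. Clean, concordant reads from five specimens with tetillid best matches would settle the matter. An intron would not itself suggest contamination, since some tetillids carry mitochondrial cox1 introns, and you are removing them anyway.

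Bidirectional sequencing should leave very few errors, and one wrong base in roughly 1,000 would shift a distance by only about 0.1 percentage point. Trim the primers and compare the same positions across sequences. Uncorrected distances slightly undercount historical substitutions, because a site can change more than once, but they are the right measure of the present-day differences you want.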